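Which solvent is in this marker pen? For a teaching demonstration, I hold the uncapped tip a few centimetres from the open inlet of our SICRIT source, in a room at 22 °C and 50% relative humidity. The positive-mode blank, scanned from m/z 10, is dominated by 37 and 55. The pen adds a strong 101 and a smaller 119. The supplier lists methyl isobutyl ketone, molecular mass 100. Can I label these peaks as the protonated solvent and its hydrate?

Yes, label 101 as MH⁺ and 119 as its hydrate.

That ordinary reading becomes unreliable when the source receives only a few ppm of water, typically because cylinder gas feeds a closed inlet. An ion at m/z 29, probably N₂H⁺, can then take over and deliver a proton with enough energy to break up small ketones almost completely. The full scan resembles a collision-induced dissociation spectrum, and the molecular peak may be missing.

Your inlet draws room air at 50% relative humidity, which contains around one percent water. The blank agrees, because 37 and 55 together are the familiar protonated water clusters. These transfer protons gently, so the ketone should stay largely intact. You have no need for a bubbler or a change of gas.

Go ahead by subtracting the blank and showing that both peaks rise and fall as you present and remove the pen. As always, a molecular mass does not distinguish isomers, so describe the result as consistent with the listed solvent. Compare product-ion spectra with an authentic standard if you want firmer identification.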